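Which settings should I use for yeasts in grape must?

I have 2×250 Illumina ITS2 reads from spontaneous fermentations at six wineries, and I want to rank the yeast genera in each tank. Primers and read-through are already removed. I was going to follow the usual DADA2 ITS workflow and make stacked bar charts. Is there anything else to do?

Those charts could omit a leading yeast and exaggerate all the rest. In some genera, base quality plunges partway along the read, at roughly forward base 200 in Meyerozyma. Such reads fail the expected-error filter or will not merge. Raising maxEE is unlikely to rescue them, as the faulty ends still spoil the overlap.

Clip the reads individually first. Put all your tanks through Trimmomatic PE with SLIDINGWINDOW:5:20, which ends a read once five consecutive bases average under Q20. Feed the paired outputs to filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, then learn errors, denoise and merge.

Run your original plan too, and compare the share of raw pairs that merge in each tank. For each genus, take log2(trimmed proportion / untrimmed proportion), noting newcomers separately.

Watch Saccharomyces, whose ITS2 is fairly long. If clipping leaves under 12 bases of overlap, relax it or concatenate the mates. Support for this recipe comes from few fungi, so check your ranking against plated must and a mock of expected yeasts.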